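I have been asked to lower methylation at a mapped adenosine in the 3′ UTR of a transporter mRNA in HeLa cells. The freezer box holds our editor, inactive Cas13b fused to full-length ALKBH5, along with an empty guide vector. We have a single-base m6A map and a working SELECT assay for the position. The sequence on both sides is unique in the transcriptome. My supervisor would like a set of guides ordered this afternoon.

Does the spacer have to cover the adenosine? That requirement arises when inactive LwaCas13a carries only the ALKBH5 catalytic domain on a short linker, because that fusion can fail from just a few nucleotides away. Ours is full-length ALKBH5 on dCas13b, which is reported to work at a distance, so ordinary flanking guides are appropriate. I will order three at different nearby offsets, leaving the base single-stranded for the enzyme. I will include non-targeting and inactive-enzyme controls, then keep the guide that raises the normalised SELECT product most.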